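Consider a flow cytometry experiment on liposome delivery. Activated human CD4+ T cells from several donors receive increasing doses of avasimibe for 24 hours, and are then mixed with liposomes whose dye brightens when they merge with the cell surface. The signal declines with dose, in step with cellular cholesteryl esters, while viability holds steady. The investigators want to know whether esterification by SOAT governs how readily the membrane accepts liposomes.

Start with what produces the dose response. Avasimibe inhibits SOAT, but in these cells it also suppresses glucosylceramide synthase (GCS). Both effects may grow with dose, so the signal could track esters even if esters were irrelevant.

To expose the second effect, follow its reaction. GCS turns ceramide into glucosylceramide, which is routinely measured as hexosylceramide. We therefore need both lipids in plasma membrane fractions, besides esters and free cholesterol.

Let their true amounts be C and H. A preparation recovering a fraction k of the membrane yields kC and kH, so H/C is independent of recovery. Dividing by the same donor's control removes the donor's baseline:

R = (H/C after drug) / (H/C after vehicle).

A GCS block lowers H and may raise C, so R consistently below one suggests suppression. D-PDMP supplies a benchmark, although its other actions mean that matching its phenotype cannot implicate GCS.

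Lipid levels reflect activity only indirectly, so assay the enzyme too. Combine 40 µg of lysate protein, 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. After 30 minutes at 37 °C, extract the lipids and resolve them on a thin-layer plate in chloroform/methanol/water (65:25:4). Quantify fluorescent glucosylceramide against vehicle and D-PDMP.

The decisive step follows from having two candidate causes: each must be moved separately. Run the liposome assay with vehicle, avasimibe, pactimibe for SOAT, and eliglustat or knockout for GCS. Use non-toxic SOAT inhibitor doses giving similar ester loss. Reproduction by pactimibe alone, with stable sphingolipids, points to SOAT. Reproduction by the GCS arm alone points to GCS, and reproduction by both suggests shared responsibility.

The premise rests on sparse pharmacological evidence, without proof of direct binding, so check it at the doses used and confirm the enzyme genetically where possible.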